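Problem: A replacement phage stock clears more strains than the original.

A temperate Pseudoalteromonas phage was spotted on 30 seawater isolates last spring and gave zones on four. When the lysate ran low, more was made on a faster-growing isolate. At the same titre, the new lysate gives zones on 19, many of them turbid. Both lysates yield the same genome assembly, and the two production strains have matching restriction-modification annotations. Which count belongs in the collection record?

Record both, each with its production strain. The last host can change a phage's spot range severalfold, even from about a tenth of a panel to about 70%. Host-dependent DNA methylation is suspected but unproven. Ordinary sequencing misses it, and gene annotations do not reveal methylase activity.

To confirm the difference:

1. Grow one plaque-purified isolate on both hosts. Spot the stocks together at equal titre in triplicate, scoring zones as clear, turbid or absent.
2. Repeat after CsCl purification to exclude soluble inhibitors, and search the sequencing reads for mutations and host prophages. A host effect can survive all these checks.
3. Passage each stock through the other host. If the range follows the latest host, the change is reversible and non-genetic.
4. Plate dilutions on the newly inhibited isolates, because concentrated spots can clear without replication. Efficiency of plating is the titre on the test isolate divided by that on a common reference strain.

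For future refills, keep the production strain fixed or measure the range again.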